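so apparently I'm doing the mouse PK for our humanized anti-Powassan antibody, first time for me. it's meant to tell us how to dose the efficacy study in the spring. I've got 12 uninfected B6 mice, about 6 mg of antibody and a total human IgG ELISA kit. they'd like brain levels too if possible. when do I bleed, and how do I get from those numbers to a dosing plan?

I'd give all twelve a single 10 mg/kg dose by the route planned for efficacy, usually IP. That's about 0.2 to 0.25 mg each, leaving half your antibody.

Use four groups of three, each with one small survival bleed and a terminal collection: 2 hours and day 1, 6 hours and day 3, day 2 and day 7, and day 14 and day 21. At termination, take blood, perfuse thoroughly with PBS, then weigh and freeze the brain. Brain levels are often only around 0.1% of serum, so residual blood can swamp them.

Use your own antibody as the ELISA standard, and check background and spike recovery in untreated mouse serum and brain homogenate. Expect a serum peak around 100 µg/mL, so test several dilutions first.

Plot log concentration against time and fit the terminal slope. Half-life is 0.693 divided by the elimination rate constant, often one to two weeks. A sudden drop after day 7 suggests anti-human antibodies.

Then choose a target trough, with ten times the neutralization IC90 as a rough starting point, and scale the dose proportionally. If 10 mg/kg leaves 30 µg/mL on day 7 and you need 60, give 20 mg/kg weekly. Bracket that with lower and higher doses in spring, and measure levels again, because infection can change clearance and brain entry.

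Earlier dosing usually protects better, but this varies, so test each planned start day. If you settle on a single dose, it may only postpone disease. That's uncertain for Powassan, so check by following the spring survivors for about three months and testing their brains by RT-qPCR.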